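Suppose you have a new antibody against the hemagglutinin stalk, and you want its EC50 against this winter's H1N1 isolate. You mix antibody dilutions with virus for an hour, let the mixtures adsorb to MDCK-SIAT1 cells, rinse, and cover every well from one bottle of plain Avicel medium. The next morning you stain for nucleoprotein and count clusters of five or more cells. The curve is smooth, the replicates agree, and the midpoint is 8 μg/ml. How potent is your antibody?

Write down 8 μg/ml and you may understate its potency roughly tenfold. Think about what you counted. A cluster needs entry and then spread, and your rinse removed the antibody before spread began. Stalk antibodies block fusion, but they also seem to bind new hemagglutinin on infected cells, so much of their effect can come overnight.

So put the antibody in the overlay, at the full final concentration for each well. Use about eight threefold dilutions, incubate for 16 to 20 hours, and keep your five-cell threshold. Calculate inhibition as 100 × (1 − treated foci / untreated foci), and fit it against log concentration.

You may even be able to skip preincubation. The evidence for that is narrow and the mechanism is inferred, so check in triplicate, with antibody present throughout, only in the overlay, or only before the rinse. If the first two EC50s agree within replicate variation, preincubation can go. Don't assume this for attachment blockers or single-cell counts, and always report your timing and focus definition.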